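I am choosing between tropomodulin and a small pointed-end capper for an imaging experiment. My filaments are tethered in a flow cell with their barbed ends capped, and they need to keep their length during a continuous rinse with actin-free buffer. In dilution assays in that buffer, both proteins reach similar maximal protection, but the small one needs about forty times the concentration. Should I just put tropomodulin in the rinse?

Yes, use tropomodulin. Dilution assays can misrank cappers when the aim is to stop growth, since some block incoming subunits at far lower concentrations than they need to retain existing ones. Your rinse contains no actin, so there is no addition to block, and you have already measured the activity that matters. Choose the dose from your existing fit, r = 1 − A·c/(K + c), where r is the relative loss rate and A is maximal inhibition. A concentration c of nine times the midpoint K gives 90% of the attainable protection.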